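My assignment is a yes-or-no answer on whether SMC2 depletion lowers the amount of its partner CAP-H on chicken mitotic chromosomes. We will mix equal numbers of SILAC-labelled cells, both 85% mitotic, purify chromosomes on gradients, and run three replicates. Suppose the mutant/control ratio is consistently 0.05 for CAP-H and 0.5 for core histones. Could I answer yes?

Contaminating nuclei would be most people's concern, but 85% mitotic is high enough. The samples do pass through a step that could favour one over the other. Condensin-depleted chromosomes, probably being fragile, are under-recovered by about half, which fakes decreases and is why a proteome survey needs separate isolations matched by DNA.

To fool me here, though, that loss would have to explain the entire drop. The histones would put it at twofold, against twentyfold for CAP-H. Even if every missing chromosome carried a full normal load, restoring them would bring CAP-H only to 0.55 of control.

So I could say yes, CAP-H falls, without claiming an exact size. That is all I've been asked, and we'll mix the cells as planned.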